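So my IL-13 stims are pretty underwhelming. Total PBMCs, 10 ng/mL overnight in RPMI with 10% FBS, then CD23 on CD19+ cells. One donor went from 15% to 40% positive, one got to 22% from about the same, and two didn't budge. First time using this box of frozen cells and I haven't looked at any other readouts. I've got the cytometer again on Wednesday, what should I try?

On Wednesday I'd run an IL-13 titration with IL-4 alongside as a positive control. My best guess is that you're seeing IL-13's normally weaker, more variable effect on B cells, since it needs IL-13Rα1, whereas IL-4 can also signal through the common gamma chain. Your 40% donor suggests the cytokine has activity, but poor recovery from the untested box could be holding the others back.

Thaw on Monday, record viability and rest the cells for a couple of hours. Plate 200,000 to 400,000 live cells per well in 200 µL with medium alone, IL-13 at 10, 50 and 100 ng/mL, or IL-4 at 20 ng/mL. That gives you about 48 h, which usually brings CD23 up more clearly than overnight. Use a fresh cytokine aliquot, since dilute stocks without carrier lose activity. If cells are short, prioritise your best responder and one flat donor.

Stain for viability, CD19, CD14 and CD23 with Fc block, and include a CD23 FMO. Add CD27 and IgD if you can, because naive B cells generally respond best and their proportion varies between donors. Use each donor's time-matched untreated well as the baseline, since CD23 falls quickly in culture. Look at median fluorescence as well as percent positive, and check your existing files for a shift the gate missed.

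If IL-4 works and IL-13 improves with dose or time, just adopt those conditions. If IL-4 works but IL-13 stays flat in the same donors, they're probably low responders. If both fail, suspect the cells, especially with viability below about 70 to 80%, and compare against fresh PBMCs or a proven batch. Monocytes are a handy internal control, as they also upregulate CD23 with IL-13. If they respond only to IL-4 in every donor, replace the IL-13.

Should it still be unclear, measure pSTAT6 after 15 to 20 minutes of stimulation to check early signalling. Good pSTAT6 with flat CD23 could be a culture problem or a real low responder, since some donors express more of a truncated IL-13Rα1 isoform that still triggers pSTAT6 but can dampen later responses. For future experiments, screen on CD23 induction and bank responders, or use IL-4 if you simply need CD23 induction.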